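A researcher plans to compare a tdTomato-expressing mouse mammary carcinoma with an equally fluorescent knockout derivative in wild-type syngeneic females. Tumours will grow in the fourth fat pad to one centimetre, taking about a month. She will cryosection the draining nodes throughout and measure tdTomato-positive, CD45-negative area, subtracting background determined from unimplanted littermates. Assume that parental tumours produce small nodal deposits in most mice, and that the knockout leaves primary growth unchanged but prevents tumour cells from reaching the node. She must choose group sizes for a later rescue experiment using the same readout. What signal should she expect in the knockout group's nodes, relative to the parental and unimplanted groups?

The simple expectation is that knockout nodes will match unimplanted nodes, since no tumour cells arrive. That holds only if tdTomato cannot get there without them. A centimetre-wide tumour sheds protein, vesicles and dead-cell debris into lymph, and an equally large, equally bright knockout should shed about as much as the parent.

Macrophages and conventional dendritic cells will take up much of this material, but CD45 exclusion should largely remove them. Ordinary autofluorescence is covered by the littermates. Missing real deposits is also a small concern, because the whole node is sectioned.

However, some cells that capture antigen are CD45-negative. Lymphatic endothelium can store it, and follicular dendritic cells retain intact antigen in immune complexes for weeks. tdTomato is foreign to wild-type mice, and a month is ample time to make antibodies against it. Antibody-bound tdTomato could therefore accumulate on follicular dendritic cell networks, remain fluorescent and be scored as tumour. Unimplanted mice have no such protein, so subtracting their background would not correct this. Since the true deposits are small, these networks could contribute a comparable area.

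The knockout nodes should therefore be expected to read above the unimplanted group, and probably below the parental group, but possibly close enough to obscure a complete block of spread. A signal above background seems likely, although its size cannot be predicted from these facts.

She should not size the rescue experiment on an assumed knockout value of zero. Group sizes should come from the measured difference and variance in pilot parental and knockout nodes. Staining those sections for cytokeratin and CD21/CD35 would show how much of the signal is carcinoma and how much is follicular retention, and thus whether area remains a usable readout.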